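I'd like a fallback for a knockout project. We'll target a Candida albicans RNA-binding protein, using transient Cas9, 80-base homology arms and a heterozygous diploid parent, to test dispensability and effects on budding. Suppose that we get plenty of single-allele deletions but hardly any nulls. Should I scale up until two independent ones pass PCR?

Scaling up means searching harder for rare survivors, and under a heavy burden those may be the ones that have sidestepped it. T cell cultures show a similar drift: they lose active copies of a viral reporter while silent copies persist, probably because expressing cells are outgrown.

Your two nulls could both be homozygous across most of the target chromosome, possibly because that rescues them. You could then wrongly declare the gene dispensable and misattribute their budding pattern.

Instead, record attempts and yields, and sequence any nulls alongside the immediate parent and your single-allele deletions. Look genome-wide for heterozygous stretches collapsing to one allele. If all nulls show large losses, their agreement settles neither question. Shut off a covering copy in a verified heterozygous background and sequence the survivors to test essentiality, and study budding in sequenced single-allele or partial-function mutants.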